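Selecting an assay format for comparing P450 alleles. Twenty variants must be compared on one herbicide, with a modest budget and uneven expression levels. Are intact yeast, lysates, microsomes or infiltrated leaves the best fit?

Yeast microsomes fit best, because CO difference spectra let you express activity per unit of folded P450, separating catalysis from expression. Use one reductase-expressing host, such as WAT11, and precipitate microsomes with PEG/NaCl to avoid ultracentrifugation.

Screen all twenty at two herbicide concentrations with 1 mM NADPH, keeping conversion below 10 to 20%. Include a reference allele in every batch, then run kinetics on three independent preparations of the interesting variants.

- Intact yeast is cheapest for spotting active alleles, provided the herbicide gets in, but expression confounds rankings. Microsomes and 24-hour cultures can each miss activity, so try both before calling an allele inactive.
- Lysates avoid the uptake barrier with less work, though normalising by immunoblot also counts misfolded protein.
- Infiltrated leaves suit confirming the best few or testing variants that fail in yeast, but are too variable for small differences.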